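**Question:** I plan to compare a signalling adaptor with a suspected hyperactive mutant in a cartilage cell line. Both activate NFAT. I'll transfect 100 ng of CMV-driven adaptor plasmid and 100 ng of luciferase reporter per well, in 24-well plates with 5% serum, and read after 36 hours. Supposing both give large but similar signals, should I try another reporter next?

**Best answer:** Consider first how much protein you'll be making, and for how long. A component supplied far beyond its usual level can drive a system so hard that distinct states look similar. Bacterial sensors built on the activator BjaR show this: too much activator turns the reporter on without inducer, shrinking the gap between off and on.

Your two states are wild type and mutant. A day and a half of strong expression might let the wild type catch up, and you would abandon a real gain of function. Overexpressed variants in pre-osteoblasts can lose a threefold separation within 24 hours, probably because the response saturates. For cartilage cells this is only a suspicion, so test it before changing reporters.

Harvest about 9 hours after transfection, moving somewhat later if signals are near baseline. Alongside, run a 24-hour series of roughly 6, 12, 25, 50 and 100 ng of adaptor plasmid, topped up with neutral DNA. Check by immunoblot that the variants are equally abundant. If extra potency is being concealed, the mutant should lead early and at low doses, then lose its lead as the dose rises.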